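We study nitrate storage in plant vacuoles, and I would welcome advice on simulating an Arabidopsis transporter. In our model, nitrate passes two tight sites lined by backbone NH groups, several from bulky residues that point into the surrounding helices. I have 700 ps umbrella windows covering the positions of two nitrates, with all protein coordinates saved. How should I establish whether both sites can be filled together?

Above all, build a separate nitrate map for each rotamer of any lining residue that flips rarely. Find candidates by plotting side-chain torsions per window, including those outward-facing residues. Their rotation can reposition the NH groups, so short, unrestrained runs may conceal stable double occupancy despite good overlap. Apply one dihedral restraint throughout each map, just strong enough to block flipping, and run WHAM on each set alone. Afterward, profile the torsion with zero, one and two nitrates held in place. A rotamer that stabilizes the pair should become more favorable when both are bound.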